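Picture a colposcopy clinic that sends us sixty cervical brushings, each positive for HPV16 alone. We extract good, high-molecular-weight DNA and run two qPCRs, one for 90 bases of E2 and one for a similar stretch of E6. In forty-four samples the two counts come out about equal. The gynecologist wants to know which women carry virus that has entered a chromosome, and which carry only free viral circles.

Those forty-four remain unsettled. An amplicon reports only damage that interrupts it, so a circle opened in L1 leaves our E2 count untouched. Expect E2 alone to overlook roughly a quarter of integrations. Instead, cover E1, E2, E4/E5, L2 and L1 with five amplicons of 1–2 kb, leaving minimal gaps. Divide each copy number by that of a similarly long E6/E7 reference, and keep the smallest ratio, because one depleted stretch is enough. Provisionally, above 0.9 means presumed episomal, 0.1–0.9 mixed, and below 0.1 integrated.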